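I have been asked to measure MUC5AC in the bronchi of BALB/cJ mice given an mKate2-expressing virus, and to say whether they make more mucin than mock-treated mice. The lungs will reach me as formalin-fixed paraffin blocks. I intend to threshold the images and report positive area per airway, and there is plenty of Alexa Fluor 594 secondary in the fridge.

The natural move is to use that secondary, trusting processing to have extinguished the reporter. But mKate2 stays bright in paraffin lung sections and shares the Texas Red channel, so I could score reporter cells as mucin in just the group where I expect more. A stricter threshold won't separate equally bright signals.

I'll leave that channel to mKate2 and start with Alexa Fluor 647. Matched reporter-positive and reporter-negative sections will get the full protocol minus antibodies, and I'll image them at my working exposure to check bleed-through and set the threshold.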